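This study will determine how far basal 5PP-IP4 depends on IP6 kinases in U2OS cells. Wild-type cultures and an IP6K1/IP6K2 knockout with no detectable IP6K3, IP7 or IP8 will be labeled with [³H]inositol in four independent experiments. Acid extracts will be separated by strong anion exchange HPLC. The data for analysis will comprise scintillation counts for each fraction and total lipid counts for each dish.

Standards will define separate integration windows for 5PP-IP4 and the preceding I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak, because an increase in the latter would obscure the loss in a combined window. The primary outcome will be 1 − R, where R is the within-experiment knockout-to-wild-type ratio of lipid-normalized counts in the 5PP-IP4 window. We anticipate a strong but incomplete reduction, although precedent is limited to one cell line. Residual signal will be recorded as unidentified co-eluting material. We assume it is equal across genotypes, and any increase in the knockout would bias our estimate downward.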